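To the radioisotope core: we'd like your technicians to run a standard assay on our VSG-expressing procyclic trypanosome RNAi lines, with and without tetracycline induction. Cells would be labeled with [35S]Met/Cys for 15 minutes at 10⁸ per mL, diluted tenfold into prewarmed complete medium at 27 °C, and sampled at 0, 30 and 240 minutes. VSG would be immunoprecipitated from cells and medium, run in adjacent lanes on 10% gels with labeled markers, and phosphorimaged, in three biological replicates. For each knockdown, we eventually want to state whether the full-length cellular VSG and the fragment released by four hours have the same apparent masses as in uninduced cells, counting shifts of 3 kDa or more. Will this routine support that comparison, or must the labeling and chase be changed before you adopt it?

The label first enters newly made VSG, and 15 minutes at 10⁸ cells per mL is an ordinary pulse for procyclics. A tenfold dilution leaves radioactive amino acids present, but complete medium supplies a large excess of unlabeled methionine. Any residual incorporation would blur the kinetics slightly without changing the size of a band.

The VSG then receives its glycans and GPI anchor, which are processed on the way to the surface. Could a knockdown that merely slows this look like one that changes the product? With a single sample it might, but your 0 and 30 minute samples show the precursor and its early maturation, and 240 minutes shows the late form, so you can compare corresponding species.

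At the surface, a metalloprotease releases the fragment. It could be trimmed further in the medium, but your claim concerns the fragment present at four hours, which is exactly what you collect. Dying cells could spill full-length VSG, but that would line up with the cellular band next door. A knockdown might also reduce release, though a fainter band still has a measurable position, and an absent one would be reported as no detectable release.

Immunoprecipitation brings along unlabeled antibody and perhaps some serum protein. Heavy chain runs near 50 kDa and can distort nearby bands when overloaded. However, you are comparing cells with cells and medium with medium, with the same antibody and serum on both sides, so this gives no reason to expect a shift that depends on induction.

That leaves the gel. Taking typical sizes of 45 to 60 kDa for VSG and its fragment, 3 kDa is a difference of about 5 to 7%, which a 10% gel resolves in neighboring lanes. Glycans and the anchor make absolute masses unreliable, but you are asking only about apparent mass relative to uninduced cells. Labeled markers put the scale on the same image, and three replicates will separate a reproducible shift from a crooked lane.

I am confident the routine supports your comparison, and we can adopt it with the labeling and chase unchanged.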